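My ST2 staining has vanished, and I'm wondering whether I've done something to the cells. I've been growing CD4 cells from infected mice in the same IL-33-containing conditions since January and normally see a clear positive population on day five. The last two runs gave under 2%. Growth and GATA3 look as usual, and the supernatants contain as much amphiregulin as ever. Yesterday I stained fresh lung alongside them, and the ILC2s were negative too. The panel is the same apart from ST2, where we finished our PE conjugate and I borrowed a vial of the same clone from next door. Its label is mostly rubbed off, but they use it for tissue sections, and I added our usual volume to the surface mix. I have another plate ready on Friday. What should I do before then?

Your cells are probably fine, and the borrowed antibody is the likely culprit. Fresh ILC2s were negative too, while GATA3 and amphiregulin are unchanged. A vial used on sections may well be unconjugated or biotinylated, giving no PE signal. Less likely, it carries another fluorophore, is too dilute or has deteriorated.

Ask next door today for the order record and how they detect it, and reorder your PE conjugate. If theirs is biotinylated, follow it with streptavidin-PE, starting around 1:400 for 20 minutes on ice. If it is unconjugated, stain with it first, wash, and use a PE secondary against its host species, usually rat. Then wash and block with rat serum before adding the panel. Leave rat Fc block until that stage too, since the secondary would bind it. If it has another fluorophore, check that channel in yesterday's files and look for a clash with your panel.

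Before Friday, test a few dilutions on fresh lung or peritoneal mast cells, including a control without the ST2 antibody. A known working conjugate alongside would confirm the diagnosis. If that also fails, check the PE channel with beads.

If nothing works in time, save Friday's supernatant, split and feed the cells, and stain when the replacement arrives, noting the later time point.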